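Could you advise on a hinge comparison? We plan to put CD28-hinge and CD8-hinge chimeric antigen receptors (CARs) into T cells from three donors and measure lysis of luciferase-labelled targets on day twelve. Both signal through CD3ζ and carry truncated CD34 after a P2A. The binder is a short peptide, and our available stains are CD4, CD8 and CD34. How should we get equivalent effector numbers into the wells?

Notice that your only count is taken partway through making an effector. A check at that point misses whatever goes wrong afterwards, so it errs towards optimism. People who cast microchannels in water-softening films meet this when channels that look perfect off the mold lose much of their depth during sealing. They have to measure the finished piece.

Your finished piece is the receptor, whereas CD34 tells you that the construct got in. Despite the shared transcript, one CAR can be nearly absent while its marker stains well and its sister construct is fine. We don't know why, or how commonly. Equalizing on CD34 would then leave one arm short of real effectors, and you could reject a perfectly good hinge.

Since you can't stain the binder, run a western for the cytoplasmic part of CD3ζ first. Around day five, lyse five million cells from each culture, including untransduced ones, and load equal protein under reducing conditions. Every lane should show native CD3ζ near 16 kDa, with the CAR as an extra, heavier band. Correct that band for loading and for the CD34-positive fraction.

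If the constructs agree, dilute to equal CD34 percentages with untransduced cells. If one is faint, sequence it and try it without the marker cassette. If that restores expression and function, compare both hinges marker-free.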